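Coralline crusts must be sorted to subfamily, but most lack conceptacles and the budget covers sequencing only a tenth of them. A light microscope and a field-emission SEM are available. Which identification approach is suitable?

I'd sort them by vegetative anatomy and cell wall ultrastructure, then use the sequencing to check the groups. Neither character set needs conceptacles.

1. Put a clean chip of every crust into silica gel before any chemical treatment.
2. Make a first sort by light microscopy, recording cell connections, epithallial shape, trichocytes and thallus construction. Secondary pit connections without fusions point to Lithophylloideae, while flared epithallial cells suggest Sporolithales or some Melobesioideae.
3. Fracture dried pieces along the filaments, coat with about 5 nm of platinum, and image at 3 to 5 kV and 20,000 to 50,000 times. Score primary and secondary wall crystallites separately in unaltered epithallial and meristem walls. Their shapes broadly track molecular groupings, which helps separate the crusts with cell fusions. If a likely Lithophyllum shows granular primary crystallites, look in the basal hypothallus, where its rhomboidal plates can be clearer. This may not hold everywhere, so check the same tissue in your sequenced crusts.
4. Spend about two thirds of the sequencing budget on psbA from two or three members of each group, and the rest on ambiguous specimens.

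Start with your fertile crusts, since they give you an independently identified reference set. Crystallite characters have been tested on relatively few taxa, so if a group proves genetically mixed, report it at family or order level. If SEM time is short, reserve it for whatever light microscopy leaves unresolved. State which classification you follow, because subfamily limits vary between authors.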